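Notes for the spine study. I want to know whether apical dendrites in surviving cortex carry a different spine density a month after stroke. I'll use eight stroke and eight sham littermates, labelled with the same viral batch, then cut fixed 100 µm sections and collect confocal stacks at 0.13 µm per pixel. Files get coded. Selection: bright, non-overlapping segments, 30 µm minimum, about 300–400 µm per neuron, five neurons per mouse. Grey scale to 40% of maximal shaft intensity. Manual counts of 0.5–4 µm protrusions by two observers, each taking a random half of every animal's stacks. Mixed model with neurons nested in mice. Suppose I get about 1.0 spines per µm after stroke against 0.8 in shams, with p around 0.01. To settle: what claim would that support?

The viral label fills the dendrite and its protrusions, and the confocal stack lets me count those that stand clear of the shaft. Dividing by traced length gives a density at the moment of fixation. Scaling the display to each shaft's intensity keeps visibility roughly comparable between cells, and the same selection and size rules apply to both groups. At these densities, 300–400 µm gives roughly 240–400 spines per neuron and 1,200–2,000 per mouse, so counting noise is small. The mixed model accounts for neurons sharing an animal, leaving eight independent mice per group.

Manual counting involves judgement, and one observer may accept faint protrusions that the other rejects. To create a group difference, though, the more generous observer would have to count more of the stroke material, or know which stacks were which. Here the files are coded and each observer takes a random half of every animal's stacks. If one counted 10% more than the other, both group means would sit about 5% above the stricter observer's values, and their ratio would be unchanged. Observer differences could shift the absolute densities or add a little scatter, but they would not produce 1.0 against 0.8.

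The result would therefore support a real difference between stroke and sham animals. It amounts to 0.2 extra spines per µm, or two per 10 µm of dendrite. I will report the model's estimate and confidence interval, and plot the individual mouse means.

The claim I can write is: "One month after stroke, labelled apical dendrites in surviving cortex had about 25% higher spine density than those of sham littermates (1.0 versus 0.8 spines per µm; eight mice per group; p ≈ 0.01)."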